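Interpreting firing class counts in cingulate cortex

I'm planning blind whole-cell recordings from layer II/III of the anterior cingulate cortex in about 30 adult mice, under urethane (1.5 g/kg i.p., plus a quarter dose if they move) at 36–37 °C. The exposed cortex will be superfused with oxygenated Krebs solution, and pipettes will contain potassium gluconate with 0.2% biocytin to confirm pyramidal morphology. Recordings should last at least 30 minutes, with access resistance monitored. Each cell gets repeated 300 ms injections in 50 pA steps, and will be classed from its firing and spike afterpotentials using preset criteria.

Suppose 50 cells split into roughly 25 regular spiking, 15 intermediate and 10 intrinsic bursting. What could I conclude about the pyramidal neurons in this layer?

I want to know whether anything touching these cells could manufacture the differences between them. Urethane comes first, because it increases potassium conductance and dampens excitability, and top-ups will vary its depth. To create the classes, though, it would have to change spike afterpotentials and turn bursting on or off. It more plausibly changes the current needed to fire, which a series of steps largely accommodates. I would expect a few borderline assignments to move. Finding different classes in the same mouse at similar membrane potentials, unrelated to top-ups, would support that.

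Next I consider the pipette contents. Gluconate weakly binds calcium, and dialysis can run down slow afterhyperpolarizations over 30 minutes, while 0.2% biocytin is a modest concentration unlikely to reshape firing. Every cell gets the same solution, so I would expect a shared drift with time, which is easily handled by classifying at a consistent early point. Access resistance could blunt fast afterpotentials, but it is monitored and would hardly turn single spikes into bursts.

Then there is the Krebs solution, which can cool superficial cortex and usually contains more calcium than brain fluid does. Both can alter bursting. With warmed solution and recordings made within perfused tissue, I would expect at most a modest shift in the proportions, leaving the diversity intact.

I would conclude that layer II/III pyramidal neurons in the adult mouse anterior cingulate are electrophysiologically heterogeneous in vivo, showing three firing patterns by your criteria, provided biocytin confirms pyramidal morphology in each class. Regular spiking is the most common in your sample at about 50%, followed by intermediate at 30% and bursting at 20%, each uncertain by roughly 11 to 14 percentage points. These proportions describe cells reached by blind patching under urethane. They don't establish three fixed cell types, since the intermediate group could lie on a continuum.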